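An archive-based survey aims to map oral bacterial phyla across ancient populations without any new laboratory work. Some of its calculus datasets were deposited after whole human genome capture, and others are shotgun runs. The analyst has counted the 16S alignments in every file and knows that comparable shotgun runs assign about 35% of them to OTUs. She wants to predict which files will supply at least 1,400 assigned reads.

A usable read passes two filters. Alignment admits N reads, and OTU picking keeps a fraction p, so shotgun files yield Np. Capture can leave the first filter's pass rate intact while roughly halving the second's, even when human fragments lengthen and remain below 1% of reads. Captured files therefore yield Npr, with r near 0.5, while retaining similar phylum proportions.

Solving N = 1,400 / (0.35r) gives 8,000 alignments for captured files, against 4,000 for shotgun files. Because r is uncertain, verify it using libraries deposited both ways.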